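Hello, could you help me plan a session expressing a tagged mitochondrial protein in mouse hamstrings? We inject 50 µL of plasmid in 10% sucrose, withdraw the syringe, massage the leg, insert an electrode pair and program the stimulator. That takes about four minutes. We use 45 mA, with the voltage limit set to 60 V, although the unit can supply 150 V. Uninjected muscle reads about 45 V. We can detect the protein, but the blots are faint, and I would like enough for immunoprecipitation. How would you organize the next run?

The most useful change is to remove those four minutes. Sucrose lowers local conductance, which strengthens the field at constant current. However, expect about 40% of that drop to be gone after a minute and all of it by five, probably because ions move in and the bolus disperses. Conductance may even exceed baseline, though that is less certain. One minute can cost around half your expression while still leaving a detectable band.

1. **Prepare the electrodes first.** Mount them on the injection needle if possible, or arrange them to need almost no repositioning.
2. **Measure baseline with that arrangement.** Use your treatment settings and calculate G = I/V. Your present value is 45 mA/45 V = 1 mS, but new geometry will change it.
3. **Program and arm before injecting.** Allow about twice the baseline voltage, currently around 90 V. Your 60 V limit would prevent the full current from flowing through fresh sucrose.
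4. **Inject, center the electrodes in the bolus and fire immediately.** Skip the massage. Finish each muscle before injecting another, record the delay in seconds and keep it the same across animals.
5. **Check each delivery.** Calculate G_pulse from measured voltage and delivered current. The relative field is approximately G_baseline/G_pulse. For example, 80 V at 45 mA would imply about 1.8 times your present baseline field. If conductance is not below baseline, assume no gain and look for slow handling, misplaced electrodes or leakage.
6. **Confirm the timing on your setup.** Compare zero, one and five minutes in separate muscles, measuring conductance and tagged protein. The evidence behind my estimates is narrow, and recovery may vary with tissue, perfusion, volume and geometry. Electrode interface effects also make the field ratio approximate.
7. **Plan for any unavoidable pause.** Hold it constant and choose the current from conductance measured at that delay, using I = V_target × G_delay.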